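A hasty analyst would take a peak with the right mass, retention time and routine fragments to be one minor form of microcystin, a pollutant from cyanobacterial blooms. Yet isomers lacking a different methyl group pass the same tests and inflate the result. Only fragments that locate the missing methyl distinguish them.

Beer from fungus-infected barley contains a marker with the mass of the familiar compound coumaroylserotonin. It is actually an isomer with an oxygen placed elsewhere, as its fragments and a comparison with the standard reveal.

In both cases, related molecules agree on the property measured, and the expected one gets the credit.

**Exercise**

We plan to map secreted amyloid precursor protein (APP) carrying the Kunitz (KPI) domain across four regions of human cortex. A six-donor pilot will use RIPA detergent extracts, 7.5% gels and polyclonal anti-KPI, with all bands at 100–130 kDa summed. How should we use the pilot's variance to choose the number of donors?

**Solution**

First ask whose variance it is. The gel window, like the shared mass, admits relatives, and the KPI domain, like a routine fragment, is common to them. The sum will overstate secreted APP, and its scatter could suggest too many donors or too few.

Unlike the coeluting isomers, one intruder can be excluded by position. Anti-KPI can detect a band near 100 kDa, possibly immature APP or the related APLP2, that antibodies to the cleaved ends of sAPPα and sAPPβ do not recognise. Co-probe each region with cleavage-specific anti-sAPPα in a second colour. Box only the KPI band overlapping the upper sAPPα band, stopping at the intensity minimum above the 100 kDa band.

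That box may still contain full-length APP, which detergent extracts retain, so its variance applies only to pooled APP-KPI. For secreted forms, calculate donor numbers from the upper band of each cleavage-specific antibody.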